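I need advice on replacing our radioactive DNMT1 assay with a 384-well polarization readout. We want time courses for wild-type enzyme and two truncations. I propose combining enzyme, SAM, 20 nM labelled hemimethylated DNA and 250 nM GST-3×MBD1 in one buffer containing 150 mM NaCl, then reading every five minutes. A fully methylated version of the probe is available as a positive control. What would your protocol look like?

I would use stopped time points, because the enzyme and detector need different buffers. GST-3×MBD1 barely distinguishes substrate from product at 150 mM NaCl, probably owing to nonspecific electrostatic binding. It needs about 400 mM, but salt inhibits DNMT1. Replacing salt with competitor DNA is untested.

1. Validate detection first, since not every lab sees the same behaviour. Titrate both probes to several micromolar detector at 150, 300 and 400 mM NaCl. Look for a large Kd ratio with product nearly saturable, and adjust the detector toward the geometric mean of the constants.
2. React enzyme, SAM and 20 nM substrate without NaCl in 20 mM HEPES, pH 7.4, containing 0.5 mM each of EDTA and DTT.
3. At each time point, add one volume of 3 µM detector in 800 mM NaCl, giving **1.5 µM detector and 400 mM NaCl**, or use twice your tuned values. This also halts methylation and frees enzyme-bound probe.
4. Read 10–15 minutes later against 0–100% product standards, confirm their linearity, and compare initial rates.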